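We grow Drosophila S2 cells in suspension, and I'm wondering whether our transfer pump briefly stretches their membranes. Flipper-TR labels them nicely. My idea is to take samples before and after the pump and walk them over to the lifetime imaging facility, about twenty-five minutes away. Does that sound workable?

Any stretching may have relaxed by the time you arrive. Label the living cells, pump them, and fix them right beside the outlet with 4% paraformaldehyde for 15 minutes at room temperature. An elevated lifetime can outlast that treatment. Your reference should be unpumped cells fixed the same way and imaged after the same interval.

I wouldn't assume this carries over to insect cells. First fix labeled cells in isotonic buffer and, while still swollen, in half-strength buffer. Proceed if swelling gives the longer lifetime. Otherwise, fix earlier or bring the pump to the microscope.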